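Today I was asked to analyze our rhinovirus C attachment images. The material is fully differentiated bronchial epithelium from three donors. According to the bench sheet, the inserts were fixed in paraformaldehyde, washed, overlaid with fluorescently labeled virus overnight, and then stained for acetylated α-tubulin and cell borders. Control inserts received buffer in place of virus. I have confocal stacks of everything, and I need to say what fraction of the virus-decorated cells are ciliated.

Can I trust tufts with this virus in the experiment? In living cultures, about 12 hours of infection can disperse apical tubulin while FOXJ1 remains, making ciliated cells look non-ciliated. I would then assign identity by FOXJ1 and note cilia separately. Labs have had mixed results with that effect, so I would also check it against mocks in any live experiment.

These inserts were fixed before the virus went on. Dead, crosslinked cells cannot support replication or rearrange their tubulin, however long the overlay lasts. Their tufts are those of a mature, uninfected epithelium, so I will score them normally and skip the extra stain.

I will set the virus threshold on the buffer controls, outline cells by their borders, and mark tufts with the virus channel hidden. For each donor, I will divide tufted, virus-decorated cells by all virus-decorated cells. I will give the tufted fraction of the whole surface for comparison, and describe the result as attachment to fixed cells, since it does not measure infection.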